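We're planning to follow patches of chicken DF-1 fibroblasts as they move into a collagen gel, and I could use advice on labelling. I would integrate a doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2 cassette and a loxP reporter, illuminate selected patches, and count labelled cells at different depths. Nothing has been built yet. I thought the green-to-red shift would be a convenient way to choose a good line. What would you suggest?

Choose your line by reporter switching. A flanked fusion can turn red yet fail to recombine in stable, inducible HEK293T cells, with no confirmed explanation. That may not carry over to chicken cells, but since you are starting fresh, I'd use Cre-PhoCl-ERT2-ERT2. It works in HEK293T, intestinal organoids, and mouse intestine and skin. Your pilot will test it in DF-1.

Keep all of Cre, leave its N-terminus unfused, and bridge the anchors with seven flexible glycine and serine residues. Both then leave after a single cleavage.

Expect some recombination without light. To contain it, collect low expressers before the reporter goes in, then try 2 and 10 nM doxycycline. After about a day, change the medium and start with three 30-second, 405 nm exposures at 0.5 mW/mm², separated by four hours. Check for red at once.

Five to six days after induction, compare untreated, light-only, doxycycline-only and combined treatments, including constitutive Cre to verify the reporter. Cutting expression also cuts your yield, so move into gels at the lowest dose that gives enough trackable cells above background.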